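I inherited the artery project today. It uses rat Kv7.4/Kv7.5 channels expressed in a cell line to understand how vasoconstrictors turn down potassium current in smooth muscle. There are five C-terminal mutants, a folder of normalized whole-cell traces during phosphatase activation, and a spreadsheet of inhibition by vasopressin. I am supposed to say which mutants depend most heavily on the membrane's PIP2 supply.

I could sort by how readily the current disappears, but that assumes channels equilibrate quickly with PIP2, or that the mutations mainly alter unbinding. If lipid both arrives and leaves slowly, a mutant could resist phosphatase and vasopressin while being short of PIP2 at rest. Both datasets would then point the wrong way together. What I most need is the amplitude that normalization erased, and whether extra PIP2 restores it.

First, I will express wild type and every mutant with and without the lipid kinase PIP5K, at constant channel DNA and subunit proportions.

Second, I will measure current per capacitance at +40 mV, checking that activation saturates there. Midpoints will not do, since mutant and wild type can shift equally.

Third, I will take F as mean density with PIP5K over mean density without. Higher F suggests lower apparent affinity. My reference must be wild-type Kv7.4/Kv7.5, because composition itself changes F. I will bootstrap differences across cells and accept ties.

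Fourth, I will assay surface expression and see how complete the rescue is, including a pore mutant as a control. A weak current that climbs to the wild-type level supports greater PIP2 need. Partial rescues get their own list, since very weak binding, conduction, coupling or trafficking could explain them.

Fifth, in separate cells carrying voltage-sensitive phosphatase, I will apply −20 mV for 2 seconds, +100 mV for 10 seconds and −20 mV for at least 30 seconds. I will read off decay and recovery half-times, as the curves may be sigmoidal.

Finally, I will line everything up. High F with quick decay supports weaker apparent affinity. Low F, healthy basal current and slow decay support stronger affinity. High F with slow decay and recovery suggests greater need plus altered kinetics. I will derive no dissociation constant from those rates.

That last pattern rests on a single residue, so my mutants may behave conventionally. Rescue also mixes binding with gating. The rankings we build on will need excised-patch diC8-PIP2 curves.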